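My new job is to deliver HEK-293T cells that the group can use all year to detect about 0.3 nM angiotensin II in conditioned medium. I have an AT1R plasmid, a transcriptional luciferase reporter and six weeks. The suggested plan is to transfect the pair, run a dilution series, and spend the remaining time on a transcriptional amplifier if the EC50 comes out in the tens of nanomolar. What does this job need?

I should first ask whether the cells I test will represent the cells I deliver. Under this plan they won't. With AT1R and the reporter both transient in HEK-293T, the EC50 is more than a hundred times what a selected pool with integrated AT1R gives. That pool works in the subnanomolar range and the transient version doesn't. I could spend five weeks building an amplifier that the finished cells never need.

Could I just tune the DNA amounts? That would alter expression and fold induction, but I have no firm basis for expecting it to shift the EC50 far enough. A brighter top dose would not tell me that it had, either. For this sensor I should go directly to integration.

First, I'll put AT1R into a Sleeping Beauty transposon carrying an antibiotic resistance marker and transfect it along with the transposase.

Second, I'll select for around ten days and expand the survivors as one population. I won't hold things up to pick clones, because nearly the whole drop in EC50 is already present in the pool.

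Third, I'll transfect the luciferase reporter into that pool. The improvement holds with a transient reporter, so the plasmid I have will do.

Fourth, I'll run replicate wells with vehicle and with angiotensin II from well below 0.3 nM up to a plateau, then fit the curve for its EC50.

Fifth, I'll compare the 0.3 nM wells directly with vehicle. The EC50 only marks the midpoint, and what the group needs to know is whether their concentration can be told apart from background.

The amplifier question can wait for those readings. This week's task is the receptor transposon.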